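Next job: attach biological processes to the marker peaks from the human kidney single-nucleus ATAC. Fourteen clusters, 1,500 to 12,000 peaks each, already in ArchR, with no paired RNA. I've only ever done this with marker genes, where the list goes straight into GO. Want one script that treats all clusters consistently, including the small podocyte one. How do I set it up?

Use rGREAT, which tests peaks directly and accounts for genes with large regulatory domains attracting more of them.

Run getMarkerFeatures on the PeakMatrix, matching for TSS enrichment and log10(nFrags), then getMarkers with FDR <= 0.05, Log2FC >= 1 and returnGR = TRUE. Take each cluster's top 1,500 peaks (or the smallest cluster's count) so podocytes have comparable power.

Loop over clusters with great(peaks, "GO:BP", "txdb:hg38", background = getPeakSet(proj)), adjusting the build if needed. That background stops generic open chromatin terms dominating. Collect results with getEnrichmentTable, keep adjusted p below 0.05 and at least five genes, and plot fold enrichment.

Repeat with all markers to check stability, expecting glomerular development terms in podocytes. For a cross-check, put GeneScoreMatrix markers through your usual GO workflow. If expected terms are missing, try public enhancer-gene links, giving unlinked peaks their nearest gene because links alone discard too much signal.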